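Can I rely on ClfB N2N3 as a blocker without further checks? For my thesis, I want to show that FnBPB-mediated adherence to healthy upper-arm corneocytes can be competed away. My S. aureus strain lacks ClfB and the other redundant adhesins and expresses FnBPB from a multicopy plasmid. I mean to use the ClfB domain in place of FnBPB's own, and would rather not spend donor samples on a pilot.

Yes, ClfB N2N3 reduces FnBPB-mediated adherence to healthy corneocytes in the kind of setup you describe. You can go straight to the experiment. Keep the controls within that run, since they make a reduction interpretable and confirm it for your particular strain.

You are also right not to depend on FnBPB N2N3. At 6 µM it causes no detectable reduction in this system, and there are reports of bacterial clumps. It might tether bacteria to the cells, be partly inactive or wash away, but nobody has established the reason. Its failure is no evidence against binding. ClfB shares the ligand loricrin with FnBPB and most likely works by covering sites that FnBPB needs.

Cut each donor's strips into quarters and allocate pieces to no pretreatment, ClfB N2N3 and ClfA N2N3. ClfA is a suitable nonbinding control because it does not block on corneocytes. Reserve another piece for an adhesin-negative strain, which gives you the background.

Pipette 100 µL of the appropriate domain at 6 µM onto each treated quarter and leave it for 40 minutes at room temperature. Wash with 1 mL of PBS and allow five minutes for drying. Adjust exponential-phase bacteria to OD600 1.0 in PBS, add 100 µL, and incubate at 37 °C for one hour. Rinse away loose bacteria and have a labmate hide the labels. Record both total counts and any clumping, then compare each treatment with the same donor's untreated cells.

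Because your strain makes no ClfB, a drop cannot be explained by blocking bacterial ClfB. It will not tell you which ligand matters, however, as the ClfB domain binds several.

Go ahead with ClfB N2N3, and if counts fall with it and stay level with ClfA, write that a ligand-sharing domain inhibits FnBPB-mediated adherence.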